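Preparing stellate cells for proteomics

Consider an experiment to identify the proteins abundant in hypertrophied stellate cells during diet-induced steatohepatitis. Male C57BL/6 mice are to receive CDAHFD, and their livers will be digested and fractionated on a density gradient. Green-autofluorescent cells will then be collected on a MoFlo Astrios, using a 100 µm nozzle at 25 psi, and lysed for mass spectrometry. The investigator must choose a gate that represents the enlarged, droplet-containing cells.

Although high granularity seems a natural marker for these cells, the uppermost side-scatter band consists largely of opaque cells in which no individual droplets are visible. Intact cells make up about a quarter of that band and about half of the medium band. Green fluorescence does not distinguish the two forms, and lysis destroys the visible evidence.

The gate should therefore have a ceiling on side scatter. Complete isolation and sorting in a single day, since a second day increases cell death. Before lysing anything, collect small medium-band and high-band samples, and score them and the starting suspension under phase contrast with trypan blue.

Is the ceiling certain to give a good sample? No. It enriches for intact cells but leaves many opaque ones, presumably dead or damaged, and it sacrifices the intact cells above it. The intact fraction also differs considerably among preparations, so it should be reported with each proteome.

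Retain the ceiling when the microscope shows a clear advantage for the medium band. Without that advantage, lyse the whole bright population.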